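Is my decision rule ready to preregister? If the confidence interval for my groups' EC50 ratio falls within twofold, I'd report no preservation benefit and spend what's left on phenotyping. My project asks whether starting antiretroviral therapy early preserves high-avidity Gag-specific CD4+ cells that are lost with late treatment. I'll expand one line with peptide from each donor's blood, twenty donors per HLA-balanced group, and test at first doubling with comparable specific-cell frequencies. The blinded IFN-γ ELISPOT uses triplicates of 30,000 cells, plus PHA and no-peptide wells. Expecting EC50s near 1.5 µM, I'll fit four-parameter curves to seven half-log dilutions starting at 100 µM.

Seven half-log dilutions starting at 100 µM end at 0.1 µM. That brackets an EC50 of 1.5 µM, but your question concerns cells that may respond far below the bulk of the line. A subset with an EC50 of 10 nM would be about 90% activated in your most dilute well and would contribute nearly the same number of spots at every dose.

A clearly lower EC50 in the early group would be reasonably persuasive, since HLA balance, comparable specific-cell frequencies and blinding remove the obvious alternatives. Matching EC50s are more ambiguous. Suppose 30% of the responding cells in early-treated donors belong to that sensitive subset, late-treated donors have none, and all the remaining cells sit near 1.5 µM. A four-parameter fit would absorb the subset into its freely fitted lower plateau and return about 1.5 µM for both groups. The curves would look good, and twenty donors per group could put the interval comfortably within twofold, despite exactly the preservation you are seeking. The no-peptide wells would show that the plateau was above background, but your rule never uses that comparison. PHA only shows that the cells can respond.

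Expansion could also narrow a real difference, because the peptide dose influences which clones grow. Testing at first doubling limits that risk, though your conclusion will still describe expanded lines. The titration is the more direct problem, and extending it is only part of the remedy, since a single EC50 can still hide a minority population.

The rule is not ready, so make two changes before registering it. Extend the series to about 0.1 nM, using thirteen half-log points, or seven tenfold steps if cells are scarce. Then add a co-primary endpoint with its own equivalence margin: the background-subtracted response at a fixed low dose, such as 30 nM, as a fraction of each line's maximum. Report no detectable preservation benefit and move to phenotyping only if both that fraction and the EC50 ratio show equivalence.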